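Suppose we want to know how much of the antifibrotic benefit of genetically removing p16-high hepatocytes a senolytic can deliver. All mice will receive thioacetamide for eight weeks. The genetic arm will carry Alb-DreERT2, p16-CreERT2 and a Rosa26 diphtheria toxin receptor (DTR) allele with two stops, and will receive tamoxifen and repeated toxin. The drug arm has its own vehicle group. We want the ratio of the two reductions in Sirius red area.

Measure the genetic benefit against Alb-DreERT2 plus DTR littermates given thioacetamide, tamoxifen and toxin. The reasoning starts from CCl4 injury, where four weeks of tamoxifen and toxin leave this genotype with very mild zone 1 and 2 fibrosis, with or without Cre. My own suspicion is that the one remaining stop leaks.

Let F be fibrosis from injury, B any such background, and E the benefit of ablation. Assuming they add, ablated mice show F + B − E. Controls lacking Dre show F, so subtraction yields E − B. Dre plus DTR controls show F + B, so subtraction should recover E. For a drug benefit D, the obvious control gives D/(E − B), flattering the senolytic whenever B is positive but smaller than E.

Eight weeks of thioacetamide need not produce the same B. Estimate it in a few Dre plus DTR mice on that schedule, split between toxin and vehicle, alongside toxin-treated Dre-negative mice, scoring blind by zone. Breed the Dre plus DTR group now and use it to calculate the denominator of D/E.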